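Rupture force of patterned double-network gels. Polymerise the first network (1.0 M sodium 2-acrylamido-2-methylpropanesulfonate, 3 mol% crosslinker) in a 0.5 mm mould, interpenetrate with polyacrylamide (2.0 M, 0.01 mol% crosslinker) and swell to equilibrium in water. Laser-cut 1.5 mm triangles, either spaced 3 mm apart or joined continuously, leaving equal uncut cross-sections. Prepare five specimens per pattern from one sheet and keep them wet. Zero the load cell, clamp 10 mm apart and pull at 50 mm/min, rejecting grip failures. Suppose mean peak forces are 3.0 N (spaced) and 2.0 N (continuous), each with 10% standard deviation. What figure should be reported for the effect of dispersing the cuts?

The arithmetic gives me 3.0 divided by 2.0, or 1.5, so I want to know what could make that ratio misleading even with one sheet, wet specimens, a zeroed load cell and no grip failures.

The step none of those checks can see is the laser cutting. Heating could dry or damage a rim of gel exactly where cracks start, and the spaced pattern has more separate tips. However, both patterns are cut by the same process, and this gel is mostly water, which limits heating beyond the cut. I would roughly estimate an affected rim of tens of micrometres to perhaps a tenth of a millimetre, against ligaments on the millimetre scale. Double-network gels also develop a broad damage zone ahead of a crack, which makes them relatively tolerant of fine edge defects. To explain the whole result, the laser would have to weaken only the continuous specimens by a third, or strengthen only the spaced ones by half. That seems unlikely, and extra edge damage in the spaced specimens would more probably reduce their advantage slightly.

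I also wonder whether the forces are comparable, but the thickness, uncut cross-section, grip separation and speed all match. The remaining difference in stress concentration is the effect being tested. It would only mislead if I relabelled the ratio as a change in intrinsic fracture energy, which peak force alone does not supply.

With standard deviations of 0.3 and 0.2 N and five specimens each, I get a standard error of about 0.16 N on the difference and about 0.095 on the ratio.

I would report that dispersing the cuts raises peak rupture force by 50%, a factor of 1.5, from 2.0 ± 0.2 N to 3.0 ± 0.3 N (mean ± SD, five each). The approximate 95% interval on the ratio is 1.3 to 1.7, for this geometry and pulling speed.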